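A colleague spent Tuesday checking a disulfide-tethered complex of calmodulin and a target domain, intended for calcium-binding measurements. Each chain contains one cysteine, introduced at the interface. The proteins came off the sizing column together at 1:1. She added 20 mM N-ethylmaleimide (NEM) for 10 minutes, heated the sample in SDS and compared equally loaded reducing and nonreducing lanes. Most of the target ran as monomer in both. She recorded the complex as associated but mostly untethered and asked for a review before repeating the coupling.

Her reading is sound. A complex that purifies at 1:1 yet shows little linkage does deserve a second look when a spare cysteine sits beside the bond, as in the active site of protein disulfide isomerase. That cysteine can apparently shelter from NEM in the folded protein and then cleave the link as SDS opens the structure. In such cases the gel gives only a minimum, and a mutant lacking the attacking residue is needed for comparison.

Here, each chain has a single cysteine. Once the tether forms, both are occupied, and the complex has no spare thiol to undo it. Co-elution is also unsurprising, because calmodulin binds many targets tightly without any covalent bond.

She should finish the analysis in the normal way. With background subtracted and the bands in the linear range, the tethered fraction is 1 − (target monomer without reductant ÷ target monomer with reductant). That figure can go into the batch record as her estimate, with no additional mutant or special quench. Repeating the coupling is the right next step.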